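Artificial saliva is meant to carry a product's extract onto oral cells and do nothing else. I've been reading that even a salts-only recipe can drive up the inflammatory messenger IL-8 in monolayers, for no known reason. Against that raised background, an irritating product could go unnoticed.

Non-targeting RNA has a similar job in silencing screens, where it defines normal reporter output. Yet it can lower that output, possibly by matching a short stretch of a host gene. Candidates that lower it just as much are then cleared as having no effect.

Each time, something trusted to sit still has moved the way the test sample moves.

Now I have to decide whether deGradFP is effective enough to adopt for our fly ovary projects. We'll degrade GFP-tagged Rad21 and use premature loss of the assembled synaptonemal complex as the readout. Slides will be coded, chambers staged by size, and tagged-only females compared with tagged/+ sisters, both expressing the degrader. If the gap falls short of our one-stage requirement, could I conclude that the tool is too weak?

Those sisters are my saliva blank and my control RNA: I'm calling them neutral while something acts on them. The degrader will strip tagged cohesin from their chromosomes too. If their complexes fall apart early, a tool that clears our threshold could appear to miss it, and I'd discard it needlessly. Unlike a vehicle, though, this exposure is easy to leave out of the control.

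Removing one allele's protein from a finished structure can destabilize it even when the gene is haplosufficient, perhaps because attachments need several intact complexes. For Rad21 that can conceal around half the shift, but other labs' findings are mixed, so I'll measure ours. I'll collect degrader-free siblings of both genotypes and score about 30 ovarioles per group. Induced tagged/+ sisters will count as partial loss, and I'll apply our threshold only to tagged-only females with and without the degrader.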